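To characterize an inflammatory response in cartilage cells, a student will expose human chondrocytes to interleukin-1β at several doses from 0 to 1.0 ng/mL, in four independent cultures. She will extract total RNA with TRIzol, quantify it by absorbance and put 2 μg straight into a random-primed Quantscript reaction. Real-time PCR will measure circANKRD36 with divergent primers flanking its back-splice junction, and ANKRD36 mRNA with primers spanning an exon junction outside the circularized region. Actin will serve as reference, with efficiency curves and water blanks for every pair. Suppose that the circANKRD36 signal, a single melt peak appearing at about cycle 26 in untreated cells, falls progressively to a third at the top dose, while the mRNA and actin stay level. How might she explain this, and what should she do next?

Interleukin-1β most likely lowers circANKRD36 in a dose-dependent way, through reduced back-splicing or faster removal of the circle. The steady mRNA argues against a general fall in ANKRD36 transcription.

Without DNase or RNase R treatment, could the signal come from genomic DNA or linear transcript? Divergent primers point away from each other on those templates and face each other only across the back-splice junction, so neither should ordinarily amplify. A single melt peak at about cycle 26 fits a specific product. Moreover, the linear mRNA is level, and DNA carry-over has no reason to track dose across four cultures. A constant background would only make the decline look smaller. The threefold fall, about 1.6 cycles, can therefore be taken as real.

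Next she should sequence the product and show RNase R resistance, as routine documentation of the circle. Labelling nascent RNA can then distinguish slower production from faster decay. To test function, she should overexpress the circle or knock it down with junction-specific siRNA, then measure IL-6, MMP13 and apoptosis after interleukin-1β.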